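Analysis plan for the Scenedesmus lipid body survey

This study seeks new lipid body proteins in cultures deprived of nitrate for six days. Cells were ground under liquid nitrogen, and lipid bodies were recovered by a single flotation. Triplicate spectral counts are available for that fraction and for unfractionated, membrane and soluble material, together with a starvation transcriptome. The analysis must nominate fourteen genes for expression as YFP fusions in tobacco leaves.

Abundance will drive nomination, because an enrichment requirement can exclude real coat proteins from crude isolates. We will accept the preparation if droplets stain as intact and the major lipid droplet protein is abundant. Even a complete lack of marker enrichment will not trigger rejection, and its ratios will calibrate nothing.

Eligible proteins must have at least two peptides and occur throughout the lipid body triplicate. Counts per residue will be expressed as fractions of their sample total, averaged, and compared with each control separately.

Any one of five properties will admit a protein: top-decile abundance, any control ratio exceeding ten, absence from all controls, induction exceeding fivefold, or homology implying a lipid function. After excluding obvious contaminants, we will nominate in descending abundance, resolving close calls by enrichment across all controls. Three places will go to abundant, unenriched proteins, preferably coat-like ones. Transcript changes and anchor predictions will not alter ranks.

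As this ranking has only slight, retrospective support, neutral lipid costaining will decide localization. Negatives in tobacco will remain inconclusive because algal partners may be missing.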